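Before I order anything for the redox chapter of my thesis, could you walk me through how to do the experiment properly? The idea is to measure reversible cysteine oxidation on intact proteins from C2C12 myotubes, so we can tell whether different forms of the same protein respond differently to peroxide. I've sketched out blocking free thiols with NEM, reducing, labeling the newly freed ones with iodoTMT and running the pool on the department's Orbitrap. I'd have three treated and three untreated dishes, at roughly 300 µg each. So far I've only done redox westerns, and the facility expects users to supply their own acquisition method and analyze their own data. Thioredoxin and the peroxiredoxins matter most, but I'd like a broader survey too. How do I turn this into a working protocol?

Your chemistry works, but each cysteine carrying iodoTMT instead of NEM adds 204 Da, so redox states appear as separate masses, and fully reduced forms give no reporters. Order enough for a second, fully labeled sixplex to measure abundance, and pilot on purified thioredoxin and one dish.

1. Choose the dose by western, starting around 100 µM peroxide for five minutes.
2. Rinse and lyse with 50 to 100 mM NEM at pH 7, adding catalase to the rinse and SDS for lysis, because peroxiredoxins oxidize within seconds. Use parallel dishes without NEM for abundance.
3. Precipitate to remove NEM, redissolve 100 µg in denaturing buffer at pH 8, and reduce with 5 mM TCEP.
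4. Label for an hour at 37 °C in darkness, quench with DTT and pool. A control without TCEP reveals incomplete blocking.
5. Gel fractionate below 30 kDa and remove SDS.
6. Run 90 minute PLRP-S or C4 gradients at 120,000 resolution, with two MS2 scans per precursor, because intact proteins release reporters poorly at sequencing energies. Start near 30% HCD (or 25% CID, if available) for identification and 80% HCD for reporters. Expect missing channels even then, so tune the pilot for the most proteoforms with all six. Target your priority proteins, then survey.
7. Search in TopPIC allowing both cysteine modifications, extract reporters and correct for abundance.

Peroxiredoxins are challenging intact, and hyperoxidation resists TCEP, so keep a sulfinic/sulfonic peroxiredoxin western. Save half the pool for digestion and anti-TMT enrichment, which gives sites, broader coverage and a fallback.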